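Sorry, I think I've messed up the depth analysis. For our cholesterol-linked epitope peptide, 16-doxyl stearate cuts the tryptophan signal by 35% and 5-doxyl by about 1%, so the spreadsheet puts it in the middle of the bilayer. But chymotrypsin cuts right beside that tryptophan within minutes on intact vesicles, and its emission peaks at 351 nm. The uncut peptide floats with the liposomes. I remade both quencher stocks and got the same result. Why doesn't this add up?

Your tryptophan is most likely in the water at the membrane surface, with the cholesterol anchoring the peptide. The 351 nm emission, rapid cleavage and flotation all agree. Quenching by 16-doxyl alone gives no depth, since even a central tryptophan should be noticeably quenched by 5-doxyl. Your arithmetic may be fine, but the spreadsheet assumes that each label stays at a fixed depth.

I'd consider these causes:

1. The 16-doxyl is reaching an exposed tryptophan, probably because its flexible chain loops, or snorkels, to the surface. That doesn't fully explain the lack of 5-doxyl quenching, so check that probe as below. Free fatty acid can also associate with the peptide. Test the untagged epitope without vesicles, where quenching would suggest direct association. Brominated phospholipids, included when making the vesicles, largely avoid both problems.

2. The additions are lowering the signal through dilution, solvent or absorbance. Run volume-matched solvent controls, then each quencher with free tryptophan and vesicles, and correct for any loss.

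3. The 5-doxyl is inactive or isn't incorporating, which remaking stock from the same solid wouldn't fix. Test it on a known membrane-inserting peptide and replace it if it fails.

Do the solvent control first because it takes minutes. Then compare quenching by 0 to 0.2 M acrylamide for the conjugate and free epitope, each with and without vesicles, exciting at 295 nm. Burial should sharply reduce the slope. If the bound conjugate's slope is similar to the others or only modestly lower, report a membrane-anchored peptide with a solvent-exposed tryptophan and omit the calculated depth.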